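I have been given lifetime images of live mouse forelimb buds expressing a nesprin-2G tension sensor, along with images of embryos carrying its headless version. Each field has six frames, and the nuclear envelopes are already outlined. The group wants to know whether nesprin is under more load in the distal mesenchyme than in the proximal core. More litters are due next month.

My instinct is to subtract the headless lifetime, but that assumes it marks zero force. Truncated controls usually read shorter than their sensors, even in embryos, yet nesprin-2G and NEMP1 controls can read longer in mouse limb buds. That evidence comes from one laboratory, so I need to check our own ordering.

First I need lifetimes free of fast autofluorescence. I will fit each whole field with two exponentials, if supported, then fix the fast lifetime and instrument response. For each envelope I will pool frames, trim the background tail by one automatic rule and keep only the slow lifetime.

Then I can compare means. Does headless localise like the sensor, and read the same distally and proximally? From the new litters I need donor-only embryos, which should read longest, Rho-kinase inhibition, which should shorten the sensor's lifetime against vehicle, and stretch, which may change its mean or variance.

If headless reads longer, I won't infer compression or failure. I will compare the force-responsive sensor with itself between regions, counting embryos as replicates.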